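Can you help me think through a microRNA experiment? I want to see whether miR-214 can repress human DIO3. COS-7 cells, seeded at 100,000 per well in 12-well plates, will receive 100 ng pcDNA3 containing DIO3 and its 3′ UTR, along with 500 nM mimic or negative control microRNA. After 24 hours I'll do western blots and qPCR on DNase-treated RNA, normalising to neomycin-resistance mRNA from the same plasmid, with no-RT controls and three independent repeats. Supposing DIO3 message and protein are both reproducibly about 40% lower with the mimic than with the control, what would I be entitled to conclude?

The comparison depends on whether the two groups differ in anything besides the microRNA sequence. One possibility is that 500 nM control RNA alters plasmid uptake and shifts the baseline. Both groups receive the same RNA load, however, so competition for transfection reagent should be similar. Moreover, DIO3 message is normalised to a transcript from the same plasmid, which cancels differences in delivery or copy number, including plasmid replication in COS-7 cells. Unequal uptake therefore cannot readily explain a 40% fall in that ratio, and the matching fall in protein supports a real reduction. DNase treatment and clean no-RT controls exclude appreciable signal from plasmid DNA.

A second consideration is that 500 nM is a high dose, which can produce off-target effects. The matched control accounts for general RNA burden, but not for sequence-specific effects on other genes that might influence DIO3 or the plasmid's promoters. This limits claims about mechanism and physiological relevance without undoing the observed repression.

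The result would justify concluding that the miR-214 mimic represses expression of a human DIO3 construct carrying its 3′ UTR by about 40% in COS-7 cells under these conditions. Similar falls in message and protein are consistent with mRNA destabilisation, with no need to invoke additional translational repression. Showing direct action would require loss of repression after mutating the predicted seed match, leaving the selenocysteine insertion element intact. Showing physiological regulation would require inhibiting endogenous miR-214 in cells that naturally express DIO3.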